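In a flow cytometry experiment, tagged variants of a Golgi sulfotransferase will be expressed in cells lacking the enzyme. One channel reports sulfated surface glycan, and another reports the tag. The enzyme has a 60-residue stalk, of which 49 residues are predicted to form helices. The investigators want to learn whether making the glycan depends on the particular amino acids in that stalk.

At a given tag intensity, the glycan signal depends on how much enzyme folds, reaches the Golgi and meets its substrate. Either stalk sequence or stalk geometry can affect these steps, so a dim population cannot distinguish them.

Keeping the residue count does not hold geometry fixed. With h helical and u nonhelical residues, native reach is roughly 1.5h + 3.5u Å. A flexible linker of n residues reaches up to 3.5n Å. Equating them gives n = (1.5h ÷ 3.5) + u, or 32 here. A 60-residue linker may thus fail from excess length, just as a tiny one may fail from crowding.

This estimate ignores coiling and is unvalidated, so test 4, 32 and 60 glycine-serine residues beside wild type. Compare cells at equal tag intensity, and confirm with lysate activity per unit of enzyme, since surface staining can saturate.

Failure has several possible causes, but full rescue is possible only if the sequence is dispensable under those conditions. The best linker therefore carries the conclusion. If all fall short, sample lengths near the strongest.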